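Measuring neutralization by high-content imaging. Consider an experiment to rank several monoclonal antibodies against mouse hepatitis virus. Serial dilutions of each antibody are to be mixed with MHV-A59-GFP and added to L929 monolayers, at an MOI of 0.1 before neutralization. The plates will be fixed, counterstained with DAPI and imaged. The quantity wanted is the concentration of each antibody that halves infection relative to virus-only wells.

A curve fitted hastily to GFP alone would treat every nonfluorescent nucleus as a cell the antibody had saved. Yet some syncytia in this infection show no GFP, plausibly because it is lost during cell death. If their share varies across dilutions, the fitted concentration could shift. The following procedure checks for them.

1. Image GFP and Annexin V hourly for 48 hours in a pilot infection. Choose an endpoint with GFP near its maximum and Annexin V not yet climbing steeply, usually 20–24 hours at this MOI.
2. Using DAPI alone, identify unusually tight nuclear clusters more than 40 μm across. Tabulate these with GFP area and cell number at each dilution.
3. Verify that the outlines agree with syncytia visible by eye, that uninfected wells produce few detections, and that 10 μM remdesivir reduces the count toward that baseline.
4. At the chosen endpoint, compare GFP-negative clusters in infected and equally dense uninfected wells. Where possible, stain viral antigen to separate infected syncytia from ordinary clumps.
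5. If dark clusters are infection-specific and curve fitting requires a single value, try dividing the number of nuclei in either a GFP region or a syncytium by total nuclei, counting each nucleus once. This score is untried and must be validated against the antigen stain.

Is this certain to give a truer neutralization value? No. Cluster counts pick up dark objects and respond to antiviral treatment, but they have not been shown to improve on GFP alone. Dark clusters may be uncommon, some may be uninfected, and earlier fixation is not known to eliminate them.

The control comparison therefore decides the analysis. If uninfected wells contain as many dark clusters, retune the detection or replace it with antigen staining. If dark clusters are rare, fit the curves using GFP with nuclear counts. If they are common and specific to infection, keep syncytium scoring beside GFP area and cell number when ranking the antibodies.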